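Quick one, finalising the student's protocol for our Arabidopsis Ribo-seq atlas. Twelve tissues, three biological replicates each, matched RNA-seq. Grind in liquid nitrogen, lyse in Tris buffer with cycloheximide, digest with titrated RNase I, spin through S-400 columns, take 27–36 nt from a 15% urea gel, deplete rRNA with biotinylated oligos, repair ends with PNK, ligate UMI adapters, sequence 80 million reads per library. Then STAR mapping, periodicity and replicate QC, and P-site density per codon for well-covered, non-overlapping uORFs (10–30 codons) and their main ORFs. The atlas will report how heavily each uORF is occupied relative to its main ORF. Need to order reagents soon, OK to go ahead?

Because the atlas reports a ratio within each transcript, I am looking for steps that treat uORF ribosomes differently from main ORF ribosomes. Freezing and grinding should not, and S-400 columns should pass monosomes from both. Ligation bias and depletion oligos can affect individual footprints, but are unlikely to disadvantage uORFs as a class. UMIs handle amplification duplicates, and excluding overlaps makes assignment straightforward.

The gel cut is more selective. RNase I leaves roughly 28 to 30 nucleotides when the ribosomal A site is occupied, but can trim to roughly 21 when it is empty. Cycloheximide favours the longer form, although I would not assume that adding it at lysis converts every ribosome. Those waiting for a tRNA or release factor could therefore stay in the discarded gel, along with ordinary footprints trimmed just below 27. Results differ between labs, though, on how common the short footprints are and where they accumulate. On a main ORF, such losses average over hundreds of codons. On a short uORF, one pause may account for most of the occupancy, so the fraction lost could be very different. The surviving reads could still show excellent periodicity and replicate agreement.

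Then I consider how those survivors become a density. Start and stop peaks weigh far more in 10 to 30 codons than in a long coding sequence. Cycloheximide also leaves initiation unblocked, so start peaks could grow in the extract, although cold lysis without pretreatment limits this. Even genuine peaks would make a short ORF look denser at the same ribosome traffic. That is still occupancy, but readers need to see where it comes from.

I would order the reagents and make two changes. Widen the cut to roughly 18–36 nucleotides, assigning P-site offsets by read length, and report start and stop occupancy separately from the ORF body. I am fairly sure the narrow cut risks distorting some ratios, though unsure by how much, and discarded footprints cannot be recovered in analysis.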